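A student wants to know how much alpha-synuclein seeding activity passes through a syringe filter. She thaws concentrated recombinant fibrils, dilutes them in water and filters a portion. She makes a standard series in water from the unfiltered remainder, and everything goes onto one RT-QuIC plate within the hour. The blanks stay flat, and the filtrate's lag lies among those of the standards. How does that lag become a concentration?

Seeded growth is initially roughly exponential, so every tenfold dilution adds about the same delay, b. Hence lag = a − b × log10(C), and C = 10^((a − lag)/b).

This inversion requires standards and unknowns to share a and b. That can fail when water dilutions are frozen and thawed, which accelerates weak ones most, or when samples contain cerebrospinal fluid, which can shift lags either way. Here everything was diluted in water and plated within the hour. She can fit the standards' straight region and report the filtrate's C in standard equivalents, without adjustment.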